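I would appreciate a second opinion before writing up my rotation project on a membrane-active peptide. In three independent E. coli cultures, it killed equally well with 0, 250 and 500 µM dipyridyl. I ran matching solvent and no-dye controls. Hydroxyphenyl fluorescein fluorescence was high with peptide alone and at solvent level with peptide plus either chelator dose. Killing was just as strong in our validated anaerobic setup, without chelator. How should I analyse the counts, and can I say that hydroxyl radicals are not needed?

Most people would start by comparing killing across chelator doses and reading the absence of rescue as evidence that radicals are dispensable. For your peptide, that reading is sound.

It becomes unsafe when dipyridyl fails to suppress radicals during treatment. With a membrane-active agent, an otherwise harmless dose can even increase the signal, DNA breakage and death. Reports differ from compound to compound, which is why each needs its own check. Your co-treated cells were at solvent-level fluorescence, so that problem is absent, and your anaerobic result agrees.

Go ahead with the ordinary analysis. For each culture and chelator dose, calculate log10(viable count without peptide / viable count with peptide). Plot the individual values and their means beside the fluorescence data, and show the anaerobic comparison with them.

You can write: "Dipyridyl returned the probe signal to baseline without reducing killing, and killing persisted anaerobically, indicating that hydroxyl radicals are not required under these conditions." Keep the phrase "probe signal", because the dye is not perfectly specific. You need no further experiment for this claim.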